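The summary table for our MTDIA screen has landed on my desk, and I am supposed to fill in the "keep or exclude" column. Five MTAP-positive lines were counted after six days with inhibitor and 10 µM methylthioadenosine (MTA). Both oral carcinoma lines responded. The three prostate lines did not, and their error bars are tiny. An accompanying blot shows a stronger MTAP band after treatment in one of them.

I can keep the oral lines, but what would justify excluding the others? Small error bars only tell me that day 6 was measured precisely. Six more days can turn an apparently inert dose series into a nanomolar curve. The stronger band might reflect temporary compensation, but that is just an association, so all three deserve a longer run.

I will set up 12 days as a minimum, with a wide dose range beginning around 1 nM. Alongside 0 and 10 µM MTA I want 20 µM, since that doubling can shift potency by orders of magnitude. Medium and additions get changed every two days. Every four days, I will sample for viable counts and give the remaining cells more room.

Allowing for cells removed, I will find the dose leaving half as many cells as MTA alone at the same concentration. I will repeat contradictory readings and prolong any run whose IC50 has not settled.

The table gets columns for duration and MTA, and the prostate rows read "keep, pending." Only flatness from start to finish earns "exclude."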